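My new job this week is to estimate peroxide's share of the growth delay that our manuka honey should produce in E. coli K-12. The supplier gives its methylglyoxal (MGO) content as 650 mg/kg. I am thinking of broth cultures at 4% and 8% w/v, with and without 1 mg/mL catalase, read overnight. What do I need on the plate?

I need MGO alone at 26 and 52 mg/L, also with and without catalase. That much enzyme usually shortens reagent MGO's delay in broth, so I could be overcrediting peroxide. I cannot assume the same happens within honey, where it remains unconfirmed. The hours catalase removes from the honey delay will be my upper estimate. If the MGO wells show rescue beyond replicate scatter, I will subtract those hours for a lower estimate, stopping at zero. That correction is unproven, but I will try it first and report the range beside the rescue.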